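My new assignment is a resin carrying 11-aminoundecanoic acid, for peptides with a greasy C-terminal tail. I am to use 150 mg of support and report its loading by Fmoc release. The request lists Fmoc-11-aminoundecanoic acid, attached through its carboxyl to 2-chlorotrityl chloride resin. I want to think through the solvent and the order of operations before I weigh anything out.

A long ω-amino acid makes me stop and check which end is being anchored. When the unprotected compound goes onto indole aldehyde resin through its amine, it calls for acetic acid/methanol, and molecular sieves then give around three times the loading that orthoformate gives.

Here the nitrogen carries Fmoc and the carboxyl makes the bond. No imine has to form, so that choice of drying agent never comes up. Acetic acid and methanol would also compete for the reactive sites on this resin. Ordinary ester loading is the right procedure.

1. I will let the resin bottle reach room temperature, weigh 150 mg into a dry fritted syringe and swell it in dry dichloromethane for about 30 minutes in the hood.
2. Using the supplier's stated capacity, I will dissolve 1.2 equivalents of the Fmoc amino acid in dry dichloromethane with four moles of DIPEA per mole of acid. I can add a little dry DMF if it needs help dissolving.
3. I will drain the resin, add the solution and agitate for two hours at room temperature.
4. I will cap the remaining sites with dichloromethane/methanol/DIPEA at 17:2:1.
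5. I will wash with dichloromethane, DMF and dichloromethane again, then dry to constant weight under vacuum.
6. I will treat two accurately weighed samples with 20% piperidine in DMF, dilute the solutions and read them at 301 nm against a blank prepared from unloaded resin.

For a 1 cm cell, loading in mmol/g is absorbance times volume in mL times dilution factor, divided by the product of the molar absorptivity and the resin mass in grams. I will use the customary 7,800 L/(mol·cm) and record that choice with the result.

Nothing about this request calls for special treatment. I will load it as a standard ester and hand over the resin with its measured substitution.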